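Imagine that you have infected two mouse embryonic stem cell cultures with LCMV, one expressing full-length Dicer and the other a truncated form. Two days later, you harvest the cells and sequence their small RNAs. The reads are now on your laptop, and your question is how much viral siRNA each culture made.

You cannot just count 21–23-nt reads. This virus also yields 5′-end fragments, apparently mostly without Dicer, and they even accompany purified RISC. They peak at twenty nucleotides, but the longer ones land in your window. Fortunately, a non-templated 5′ G gives them away. So align with soft clipping, count clipped bases toward length, and put terminal reads with that G in their own column. Keep the remaining terminal reads, because likely siRNAs crowd those same ends. This sorting is a precaution, so show your answer with and without that column.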